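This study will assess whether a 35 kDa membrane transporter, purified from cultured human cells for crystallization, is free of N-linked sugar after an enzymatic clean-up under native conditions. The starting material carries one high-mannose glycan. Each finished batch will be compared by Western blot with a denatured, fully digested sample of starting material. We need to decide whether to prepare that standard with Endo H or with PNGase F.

We will prepare both, because matching one standard cannot exclude an unresolved sugar. Endo H products can migrate slightly above PNGase F products, probably because one GlcNAc remains, though possibly because PNGase F converts asparagine to aspartate. The scant evidence concerns fly rhodopsin, so separation will be tested for this transporter. Complete, stopped, buffer-matched digests will be run individually and combined, in duplicate, beside untreated protein. Only a reproducible doublet will permit provisional scoring against the PNGase F standard. We will require mass spectrometry before declaring any batch sugar-free.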